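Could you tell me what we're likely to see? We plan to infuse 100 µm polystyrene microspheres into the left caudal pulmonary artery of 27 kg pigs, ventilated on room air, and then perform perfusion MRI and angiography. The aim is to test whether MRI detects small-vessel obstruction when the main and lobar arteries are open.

Whenever flow delivers an obstruction, the material's size and shape decide where it ends up. Small particles pass straight through wide vessels, which defeats anyone who needs those vessels blocked. For severe proximal disease in pigs, beads undershoot, and 15 cm silk strands are used alone to plug the large arteries, probably by tangling.

You have no proximal target for the beads to miss, and no high pressure to reach. Peripheral lodging is exactly the lesion you want. Expect reduced perfusion in the treated lobe, depending on dose, with open large arteries on angiography and little rise in overall pressure. Go ahead with the microspheres.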